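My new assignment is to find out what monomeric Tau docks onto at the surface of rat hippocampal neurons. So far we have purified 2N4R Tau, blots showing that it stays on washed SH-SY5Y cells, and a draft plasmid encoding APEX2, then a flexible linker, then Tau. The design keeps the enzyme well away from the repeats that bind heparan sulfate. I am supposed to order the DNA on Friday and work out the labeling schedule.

Receptor labeling arises when bound Tau holds the peroxidase beside its partner, so my fusion must first stick to cells. This draft may not. N-terminal APEX2 can abolish binding with the repeats untouched, apparently by obscuring another contact region, and I cannot count on the linker to help.

I will order a C-terminal version as my default. Since masking remains unproven, I will compare both on SH-SY5Y cells at matched doses spanning 200 nM, subtracting the signal from free APEX2. Only a fusion whose remaining signal grows with dose goes onto neurons.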